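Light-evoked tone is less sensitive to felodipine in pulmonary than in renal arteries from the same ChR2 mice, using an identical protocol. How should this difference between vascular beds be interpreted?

The likeliest interpretation is that light-evoked tone depends less on L-type channels in the pulmonary arteries at this intensity. However, opsin expression varies between beds, and identical light does not guarantee identical ChR2 current or depolarization, so this is not yet evidence of an intrinsic difference in their calcium channels.

Compare full felodipine curves, roughly 0.1 nM to 1 µM, with vehicle time controls, to separate three possibilities:

1. A larger resistant fraction suggests another source of activation, such as calcium entry through ChR2, T-type or TRP channels, store release, or Rho kinase sensitization. Bright light can apparently admit enough calcium through ChR2 to bypass L-type block, so record light response curves in each bed with and without 1 µM felodipine. Resistance only in brighter light favors this bypass. Test the remainder with calcium removal, then selective inhibitors.
2. A rightward shift with complete block suggests different membrane potentials, because felodipine binds more tightly to inactivated channels. Lower opsin expression or greater potassium conductance could leave pulmonary cells less depolarized. Repeat at matched submaximal force, using light dim enough for complete block in each bed, ideally measuring voltage.
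3. A shift that persists at matched voltage could reflect CaV1.2 splice variants or channel reserve.

The quickest cross-check is a felodipine curve against 60 mM KCl in both beds. If the difference disappears, look to the optical stimulus and how each bed responds to it. If it persists, an intrinsic difference is more credible.

Keep preload appropriate to each bed, and match endothelial status and incubation time. Until then, report lower felodipine sensitivity of light-evoked tone without assigning a mechanism.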